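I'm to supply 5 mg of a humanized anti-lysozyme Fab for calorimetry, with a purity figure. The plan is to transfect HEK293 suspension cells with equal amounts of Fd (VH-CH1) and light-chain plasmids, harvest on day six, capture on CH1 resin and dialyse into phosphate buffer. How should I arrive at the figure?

I'm building a pair from two parts of nearly equal weight, so a wrong pair would weigh about the same as the right one. Whenever a measurement gives two species the same value, the expected one gets credit for both. Structural biologists meet this on sizing columns, where a six-subunit protein can emerge at the position for four and seem to confirm a crystal structure.

My wrong pair would be Fd with Fd. It would bind the resin, weigh about 50 kDa by SEC-MALS, reduce to 25 kDa chains and could even melt like Fab. I'd overstate purity, and probably the concentration of binding sites too.

The chaperone BiP normally holds back unpaired heavy chains, but some humanized ones leave CHO cells as disulfide-linked homodimers, even with light chain present. For my sequence in HEK293 that is only a suspicion, but none of those tests could settle it.

So I'll calculate the Fd–light, Fd–Fd and light–light masses, subtracting 2 Da per disulfide and allowing for modifications, and look for each by non-reduced intact LC-MS. If only Fab and Fd dimer appear, I'll resolve the reduced chains, measure the calibrated molar Fd:light ratio, R, and take (R−1)/(R+1) as the dimer fraction to deduct from my purity figure.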